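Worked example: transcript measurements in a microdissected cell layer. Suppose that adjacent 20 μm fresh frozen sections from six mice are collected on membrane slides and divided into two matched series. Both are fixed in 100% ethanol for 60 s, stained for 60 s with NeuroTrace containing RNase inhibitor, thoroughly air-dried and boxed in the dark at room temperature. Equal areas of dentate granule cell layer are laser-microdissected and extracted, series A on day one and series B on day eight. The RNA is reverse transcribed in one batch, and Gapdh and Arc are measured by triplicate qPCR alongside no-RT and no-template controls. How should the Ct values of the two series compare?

Let's follow an Arc transcript through the procedure. In a living neuron it turns over quickly, but freezing and ethanol fixation end transcription and regulated decay. Its most vulnerable moment is the stain, when water can revive tissue RNases. That lasts one minute, with inhibitor present, and both series experience it equally.

Next our transcript sits dry and dark, for seven extra days in series B. Could it degrade there? RNases survive ethanol, but they need water and mobility, and a thoroughly dried section offers little of either. Chemical damage is slow over a week. We also need only a short stretch intact for qPCR, so occasional breaks mostly go unnoticed. To lose one cycle, we would have to lose about half the amplifiable templates. Damp slides could do that, and desiccant is sensible in a humid room, but it is unlikely in sections that stay dry.

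We should therefore expect essentially the same Ct values in A and B for each gene, probably within roughly half a cycle, with Arc relative to Gapdh also unchanged. Arc's short lifetime in living cells gives us no reason to expect its selective loss on the slide.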